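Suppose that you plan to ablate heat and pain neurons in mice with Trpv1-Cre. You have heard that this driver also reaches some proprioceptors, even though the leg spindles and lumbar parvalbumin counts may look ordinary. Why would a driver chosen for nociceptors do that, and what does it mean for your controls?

**Why are proprioceptors reached?** Some express Trpv1 as embryos. Proprioceptors already differ molecularly by muscle target before birth, and these belong to the subtype serving back muscles and contacting median motor column neurons.

**Why can the controls look ordinary?** Leg spindles sample other neurons, and the back subtype forms only about a tenth of L3-L4 proprioceptors.

**What should you do?** Map the lineage with Ai14. If proprioceptors are labeled, start by comparing erector spinae endings, median column boutons and T6-T9 counts with littermates. Thoracic totals might miss a loss, so examine all three before claiming sparing.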